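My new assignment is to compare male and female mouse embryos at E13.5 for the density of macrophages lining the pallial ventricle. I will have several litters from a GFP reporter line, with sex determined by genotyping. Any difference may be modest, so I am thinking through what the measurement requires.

Above all, I must prepare the tissue by the full route that keeps these cells close to their living density and position. I will fix the embryos whole overnight in 4% paraformaldehyde at 4°C, cut hemispheres into 500 µm vibratome slices in 1% agarose, and re-embed before staining. For that, each slice stays in its agarose and goes onto a coverslip with 1 mm corner pillars. I gently add more 1% agarose, cover it, let it set, remove the glass and immunostain the gel.

Mounted cryosections would be quicker, but they miss many surface macrophages and shift others. Staining naked slices afloat leaves some areas almost bare, which could swamp a small sex difference. Nobody has isolated how much the second gel adds, so I have no basis for dropping any step.

For a few slices of each sex, I will count native GFP after the gel sets and recount the same fields after staining. If coverage is even and the numbers hold, I will compare the sexes within litters, blind to genotype.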